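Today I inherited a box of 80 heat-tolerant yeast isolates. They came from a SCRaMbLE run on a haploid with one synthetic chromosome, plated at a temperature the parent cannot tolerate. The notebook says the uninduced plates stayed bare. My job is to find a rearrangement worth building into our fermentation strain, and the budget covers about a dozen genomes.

Before choosing genomes, I need to know which isolates have any rearrangement to find. Bare control plates only tell me that induction mattered. Cells that dodge recombination also dodge its damage, so I could spend most of my budget on unchanged chromosomes. Evidence on how often is thin, and heat may behave differently from other stresses.

I will start with PCR across loxPsym sites in a random sample, calling the positive fraction p. I will reserve some genomes for negatives, using split reads and coverage to find the fraction q that PCR missed. Then p + (1 − p)q estimates the rearranged share, which I will record with counts and wide uncertainty.

If positives are scarce, I will repeat the run with a reporter that Cre flips from Ura+ to Leu+, selecting for heat tolerance and leucine independence at once, and genotype again.

Only confirmed isolates go on to mapping. I will backcross to wild type, follow which synthetic PCR tags segregate with tolerance, and seek junctions shared by independent isolates. Nearby expression needs checking, since inversions can detach a gene's 3′ untranslated region. I will recommend a change once recreating it makes the parent tolerant.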